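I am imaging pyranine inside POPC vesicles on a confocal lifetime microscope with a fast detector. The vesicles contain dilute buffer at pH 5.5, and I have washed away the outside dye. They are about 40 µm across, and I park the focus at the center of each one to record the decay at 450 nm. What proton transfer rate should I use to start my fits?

Pyranine's decay reflects the immediate surroundings of the molecules being observed. In POPC vesicles around 130 nm across, trapped dye faces concentrated lipid and can transfer protons at about half the bulk rate, probably through membrane interaction. Your focus, however, sits about 20 µm from the membrane, so the signal comes from dye in ordinary solution. Start at the usual bulk value of 9 ns⁻¹. Fit the initial decay with the instrument response included, let the rate float, and report it without any adjustment for encapsulation.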